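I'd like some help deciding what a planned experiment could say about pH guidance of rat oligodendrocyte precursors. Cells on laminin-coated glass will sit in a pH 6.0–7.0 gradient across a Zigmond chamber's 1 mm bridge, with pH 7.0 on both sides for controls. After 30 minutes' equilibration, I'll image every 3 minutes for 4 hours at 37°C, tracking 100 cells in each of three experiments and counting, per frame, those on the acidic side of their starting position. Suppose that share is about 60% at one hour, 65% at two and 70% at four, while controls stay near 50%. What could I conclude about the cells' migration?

This score reflects how far the population has drifted relative to its random spread. A brief initial shift could leave it above 50%, but subsequent wandering would pull it back towards 50%. With continuing drift, displacement grows in proportion to time while spread grows roughly with its square root, so the share climbs. Steady drift giving 60% at one hour predicts roughly 64% at two and 69% at four, closely matching your figures.

A one-off shift therefore doesn't fit. Provided the three experiments agree, with controls near 50%, you could conclude that these precursors show sustained, biased migration towards the acidic side on laminin over the four hours.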